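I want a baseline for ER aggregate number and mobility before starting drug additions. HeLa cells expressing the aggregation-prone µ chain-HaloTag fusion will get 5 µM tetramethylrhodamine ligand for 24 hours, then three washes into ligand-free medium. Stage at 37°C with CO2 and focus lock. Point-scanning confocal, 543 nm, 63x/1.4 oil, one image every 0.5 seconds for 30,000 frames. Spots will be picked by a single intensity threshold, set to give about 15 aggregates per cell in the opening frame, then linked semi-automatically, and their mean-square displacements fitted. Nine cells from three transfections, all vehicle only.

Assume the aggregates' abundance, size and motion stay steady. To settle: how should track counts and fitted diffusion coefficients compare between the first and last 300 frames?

I first convert the frames to time: 30,000 at 0.5 seconds is about 4.2 hours, and each comparison window is 2.5 minutes. Temperature, CO2 and focus are controlled, and the ligand is covalently attached, so it shouldn't simply wash off. But the laser destroys tetramethylrhodamine as well as exciting it, and a point scanner at this rate illuminates the cell almost continuously.

How little bleaching would matter? A loss of just 0.0023% per frame halves the signal by the end. At an illustrative and fairly gentle 0.01% per frame, I get roughly 3% loss across the first window but 95% by the last. With a threshold fixed on the opening frame, even a halving would remove many spots.

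The washes also do more than lower background, because they remove the supply of label. Newly made µ chain stays dark, so bleached dye isn't replenished, and any turnover dims aggregates even while their size stays constant. I expect that to be secondary over four hours, but it pushes the same way.

Dimming then distorts the fits. The spots still detected will be the brightest, generally larger and slower, which pulls the typical diffusion coefficient down. Spots near threshold will flicker, fragmenting tracks and perhaps briefly inflating their count. Poorer localisation adds an offset to the mean-square displacement, which inflates the coefficient if the fit is forced through zero and mainly adds scatter otherwise.

I therefore expect far fewer tracks in the last 300 frames, possibly none, despite unchanged aggregates. Any surviving coefficients should be noisier and probably lower when fitted with a free intercept, which could mimic a drug effect. I would instead record short bursts, such as 300 frames at the start and end, with the laser off between them, fit an intercept, and compare spot intensities with cells imaged only at the end to separate bleaching from turnover.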